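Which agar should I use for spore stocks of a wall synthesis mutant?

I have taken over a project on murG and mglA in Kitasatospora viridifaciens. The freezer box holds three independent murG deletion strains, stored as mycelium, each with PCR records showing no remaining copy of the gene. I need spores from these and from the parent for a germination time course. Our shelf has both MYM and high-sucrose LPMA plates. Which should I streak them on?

Most people would reach for MYM, and that is right here. High-sucrose LPMA matters while a murG deletion is being selected and purified, because new mutants can fail to establish on MYM. Your strains are already established and confirmed, so that stage is over. They grow and sporulate normally on MYM, whereas prolonged growth on sucrose can select variants that live without walls. Streak all three mutants and the parent on the same batch of MYM, incubate at 30°C for about seven days, and harvest the spores as usual.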